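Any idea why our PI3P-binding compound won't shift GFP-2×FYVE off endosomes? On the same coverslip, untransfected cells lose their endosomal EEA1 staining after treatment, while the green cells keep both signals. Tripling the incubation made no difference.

Most likely the reporter is shielding PI3P from your compound. Tandem FYVE domains bind with high avidity and are harder to displace than endogenous EEA1. The retention of EEA1 in green cells suggests the reporter also changes the endosomes themselves, perhaps by protecting PI3P from turnover and enlarging the pool. The untransfected neighbors suggest the compound gets in and works, and longer incubation won't overcome competition at equilibrium.

First, plot endosomal EEA1 against total GFP per cell in your existing images. If dim cells respond and bright ones resist, expression is the problem. Swollen endosomes in the bright cells would support that.

Next time, use five- to tenfold less reporter plasmid, made up with empty vector, and image at 12 to 16 hours, or use a weak or inducible promoter. Try the compound at one, three and ten times your current dose, as solubility and toxicity allow. Include 1 µM VPS34-IN1 for an hour to confirm that the reporter can be released. Spots that survive that may be aggregates.

If even dim cells resist, try the single p40phox PX domain, or use endogenous EEA1 as your readout. In that case, costain for Rab5, since losing Rab5 or the endosomes themselves would also remove EEA1 spots.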